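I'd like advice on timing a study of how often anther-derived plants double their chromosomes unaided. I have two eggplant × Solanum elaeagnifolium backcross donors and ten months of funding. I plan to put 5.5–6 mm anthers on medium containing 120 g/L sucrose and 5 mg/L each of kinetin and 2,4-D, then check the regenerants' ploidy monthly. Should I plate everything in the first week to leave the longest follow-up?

Compare media first. On yours, some such backcrosses give only callus, needing two months to appear and another month or two for shoots. Those same lines give seedlings in about six weeks when induced on 2.2 g/L MS with vitamins, 15 g/L sucrose, 2 mg/L zeatin riboside and 7 g/L Gelrite. In week one, plate half of every bud on each complete medium, with matched handling. Note embryos and callus separately at months one and two, and confirm origin through ploidy and markers. Commit your remaining buds to the medium giving more microspore-derived embryos.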